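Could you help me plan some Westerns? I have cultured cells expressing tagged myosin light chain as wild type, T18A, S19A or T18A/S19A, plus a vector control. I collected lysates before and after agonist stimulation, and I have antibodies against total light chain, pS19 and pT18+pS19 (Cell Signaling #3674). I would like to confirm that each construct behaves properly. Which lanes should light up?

With #3674, look for bands in stimulated wild type and S19A, but not T18A or the double mutant. Despite its label, it recognizes blotted S19A carrying only pT18, so don't discard that construct. The pS19 antibody should detect wild type and T18A.

Next, run a Phos-tag blot beside identically tagged wild type and confirm that the S19A signal migrates with one phosphate. Check each mutant in each assay, because native lysates and immunofluorescence can make #3674 seem strictly di-phospho-specific. This pattern is known from porcine endothelium, and your S19A band could be faint or missing if your agonist drives little T18 phosphorylation.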